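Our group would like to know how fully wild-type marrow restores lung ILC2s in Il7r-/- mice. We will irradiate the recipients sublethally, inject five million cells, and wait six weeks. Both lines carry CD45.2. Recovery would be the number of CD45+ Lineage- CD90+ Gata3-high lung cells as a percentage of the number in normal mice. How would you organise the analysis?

A quick percentage would count any ILC2-like cells the recipients already had as recovery. Even in Rag2-/- Il2rg-/- mice, usually considered ILC-free, some lungs hold a few Lineage- CD127+ Gata3-high cells lacking ST2 and CD25, though reports differ by laboratory. That doesn't tell us what Il7r-/- lungs contain, but it is good reason to look.

Irradiate about three Il7r-/- mice and withhold marrow. At six weeks, stain their lungs and a wild-type lung for viability, CD45, Lineage, CD90, CD127, Gata3, RORγt, ST2 and CD25. Add fluorescence-minus-one controls and record as many events as for grafted animals.

If only wild type fills the gate, use your planned percentage. If host cells appear without ST2 and CD25, try requiring both, leaving other Gata3-high cells unattributed. Your strain also offers a more direct test, because it cannot make CD127, so staining clearly above the ungrafted controls points to donor cells. Genotype sorted cells if separation is poor or counts approach background.

Put the ungrafted group in your first cohort and report recovery beside its baseline.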